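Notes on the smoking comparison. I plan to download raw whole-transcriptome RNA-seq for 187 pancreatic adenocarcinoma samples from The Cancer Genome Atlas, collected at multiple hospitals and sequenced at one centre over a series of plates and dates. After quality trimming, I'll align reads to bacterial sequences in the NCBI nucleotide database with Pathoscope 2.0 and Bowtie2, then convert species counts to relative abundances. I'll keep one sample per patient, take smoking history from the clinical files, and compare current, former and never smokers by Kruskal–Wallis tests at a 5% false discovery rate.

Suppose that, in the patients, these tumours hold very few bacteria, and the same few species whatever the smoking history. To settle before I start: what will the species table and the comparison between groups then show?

These tumours would supply very little bacterial RNA, and the samples were processed without blanks designed for microbiome work. Reagents, hospital handling and sequencing runs all contribute bacterial sequences. That background would be negligible in stool, but here it could easily match or exceed the real signal. Converting to relative abundance then scales whatever is present to 100%.

The table will therefore probably list many species, largely reagent, water and skin organisms, with the few true residents buried among them. Human reads misassigned to bacteria will add more unless I remove them first. Profiles will tend to cluster by plate, date or hospital.

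If smoking groups are spread evenly over those batches, the comparison should be mostly null, although the species list will still be misleading. If smoking history varies by hospital or plate, contaminants can differ significantly between groups. Using one sequencing centre doesn't remove that variation, and false discovery control won't help, because the differences really are in the reads.

Before testing, I'll subtract human reads, tabulate smoking against hospital, plate and date, and flag species that track batch or are common reagent contaminants. I'll compare groups within batches where possible and examine bacterial reads per million total reads. Any surviving species will need confirmation in independent tissue, by qPCR with extraction blanks or in situ hybridization, before I call it a tumour resident.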